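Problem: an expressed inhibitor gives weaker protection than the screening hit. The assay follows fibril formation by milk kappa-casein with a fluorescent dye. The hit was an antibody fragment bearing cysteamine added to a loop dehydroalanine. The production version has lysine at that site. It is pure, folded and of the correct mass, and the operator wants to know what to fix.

Screening signals from this chemistry come from mixed D and L epimers, possibly with altered loop conformations, whereas expressed lysine is purely L. A flawless preparation can therefore lack the gain, and repurifying it is unlikely to help. Assay equal dilution series of parent, hit, lysine variant and lysine variant subjected to the same reactions. Do not count on that treatment to restore protection. If only the hit shows the improvement, return to modifying the cysteine precursor. Precedent is limited, and this check will not establish which structural difference is responsible.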